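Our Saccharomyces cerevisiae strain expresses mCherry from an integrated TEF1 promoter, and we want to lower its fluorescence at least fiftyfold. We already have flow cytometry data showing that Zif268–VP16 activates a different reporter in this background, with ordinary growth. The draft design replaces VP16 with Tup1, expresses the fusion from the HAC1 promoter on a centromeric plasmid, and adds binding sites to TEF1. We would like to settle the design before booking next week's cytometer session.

A fluorescence reading requires a transformant that grows, and growth depends on every gene the fusion silences. Count the possible sites first. Two strands of 12 million bases offer 24 million positions, and a nine-base Zif268 site matches one in 262,144. That predicts about 90 sites, with fewer for GC-rich motifs and many more if mismatches bind.

VP16 can be harmless at those sites while Tup1 shuts down something essential. This explanation has not been confirmed by mapping, but the practical risk is that your plates will have nothing to pick after a week. The HAC1 promoter and low copy number do not prevent this, and the Sin3 C-terminus has the same problem.

Repeating the count for the 19-base tet operator gives far less than one exact match. So replace Zif268 with TetR, followed by an SV40 nuclear localisation linker and Tup1. Keep the HAC1 promoter and put four tet operators into TEF1. Expect normal colonies and roughly hundredfold repression, measured against the operator-bearing promoter without repressor. Book the cytometer once the colonies have grown.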